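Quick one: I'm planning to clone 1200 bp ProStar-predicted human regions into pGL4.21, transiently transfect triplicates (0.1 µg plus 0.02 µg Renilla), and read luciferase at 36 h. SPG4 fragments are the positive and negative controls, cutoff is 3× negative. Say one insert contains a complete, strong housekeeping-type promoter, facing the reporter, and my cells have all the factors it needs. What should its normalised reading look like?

A transiently transfected plasmid doesn't carry the chromatin state or CpG methylation of the native locus, so a fragment can drive luciferase even when its genomic copy is silent. That would matter if you were claiming that the endogenous promoter is active in these cells. It doesn't change this prediction, because you're asking what the insert does in the reporter, and a complete housekeeping-type promoter should work well there. It faces the right way, its factors are present, and pGL4.21 has no promoter of its own for luciferase, so the background should be low. Reading at 36 h also allows plenty of time for expression.

Expect a clear positive, with a firefly/Renilla ratio well above your cutoff of three times the negative SPG4 fragment in all three wells. As a rough estimate, a strong promoter gives tens of times the negative control, and sometimes hundreds. It could match or exceed your SPG4 positive control, although the exact ratio will depend on the cells and on how quiet the negative fragment is.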